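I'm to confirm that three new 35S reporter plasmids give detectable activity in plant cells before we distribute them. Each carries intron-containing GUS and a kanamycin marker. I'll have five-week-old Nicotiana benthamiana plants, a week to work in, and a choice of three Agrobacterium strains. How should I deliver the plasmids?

People usually worry about bacteria making the GUS themselves, but they cannot splice out the intron.

I do pause at using a live infection to prepare tissue, since the host's reaction can shape the result. In upland cotton, the familiar GV3101 gives only about a tenth of LBA4404's signal, and EHA105 about a quarter. LBA4404 and Silwet L-77 also stir up more wound transcription, so stress studies there settle for EHA105 with 0.01% Tween 20.

For that to redirect me, I'd need a host that expresses poorly with the standard strain, or a question about stress regulation. But I'm just detecting a strong reporter in N. benthamiana, where GV3101 is well established. I'll syringe-infiltrate it in our usual acetosyringone buffer, include an empty-vector patch, and stain leaf discs after three days.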